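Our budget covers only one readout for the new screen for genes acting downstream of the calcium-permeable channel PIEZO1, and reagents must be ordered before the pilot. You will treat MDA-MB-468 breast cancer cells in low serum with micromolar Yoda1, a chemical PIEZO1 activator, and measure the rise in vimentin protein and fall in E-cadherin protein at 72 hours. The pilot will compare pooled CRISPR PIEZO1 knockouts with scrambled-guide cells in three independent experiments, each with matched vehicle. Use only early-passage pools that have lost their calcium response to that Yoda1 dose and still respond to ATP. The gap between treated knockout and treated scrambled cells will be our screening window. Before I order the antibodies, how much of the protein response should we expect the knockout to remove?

The knockout can remove only the part of the response that passes through PIEZO1, so the first concern is whether enough channel remains to hide that part. Pools contain unedited cells and in-frame alleles, but you require loss of the calcium response at the working dose, and early passage limits regrowth of those cells. The ATP response shows that calcium signalling still works. Incomplete knockout is therefore unlikely to matter much.

Low serum, solvent and cell density can also move vimentin and E-cadherin. Matched vehicle accounts for the first two and will reveal baseline differences between pools, while three independent experiments protect against a seeding accident. None of those controls, however, separates Yoda1 acting on its channel from Yoda1 acting elsewhere.

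That distinction matters because your calcium test covers minutes, whereas the proteins reflect three days of exposure. Yoda1 is hydrophobic, and low serum leaves less albumin to bind it, so more of a micromolar dose can enter membranes and reach other targets. MDA-MB-468 cells readily shift these markers in response to quite different stimuli, including EGF and hypoxia. Prolonged chemical stress could therefore give the same protein pattern with no channel present. A pool could pass your calcium check perfectly and still respond at 72 hours. PIEZO1 could contribute, since calcium signals can promote vimentin expression in these cells, but nothing you describe yet ties the late response to the early calcium entry.

I would expect the knockout to remove little of the protein response, probably less than half and possibly none, leaving a serious risk that your window is too narrow to screen. I am moderately confident of that, and less sure of the exact fraction, though results differ between labs and Yoda1's slow effects often do disappear with PIEZO1 loss. Order only enough antibody for the pilot, and commit the remaining budget to this readout only if the change from vehicle is clearly smaller in knockouts than in scrambled cells in all three experiments.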